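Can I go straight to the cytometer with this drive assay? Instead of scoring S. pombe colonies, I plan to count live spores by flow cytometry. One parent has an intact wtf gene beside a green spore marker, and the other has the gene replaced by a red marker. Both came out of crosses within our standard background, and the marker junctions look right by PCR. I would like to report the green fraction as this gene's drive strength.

A driver-free spore survives if it inherits any matching antidote, including one made by another wtf gene. Gene conversion during an ordinary cross can copy driver sequence into a paralog and create such an antidote. Your cytometer would then count the rescued red spores accurately and report weak drive, or none if both parents carry it. Junction PCR cannot reveal this.

Before mating, rank the paralogs by protein similarity to your driver's poison, favoring antidote-only genes and including imperfect matches. Amplify those genes and the target locus from both actual parents with unique flanking primers, and Sanger-sequence them completely. Align each allele to its reference, the other parent's allele and the driver. Look for copied tracts, especially in the last exon, and for changed repeat counts or C-terminal residues.

If you find a suspect, switch to a verified stock or delete that locus in both parents. Run crosses with and without it, since similarity does not prove suppression. Nobody knows how often this happens, so check your own stocks.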